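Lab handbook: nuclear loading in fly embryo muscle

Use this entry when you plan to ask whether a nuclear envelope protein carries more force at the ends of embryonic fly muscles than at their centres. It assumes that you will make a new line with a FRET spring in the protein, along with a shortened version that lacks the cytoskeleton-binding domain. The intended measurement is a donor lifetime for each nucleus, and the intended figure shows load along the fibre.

Expect the shortened construct to read shorter than the sensor, as is usual in embryos, but verify this before subtracting it. In mouse limb bud, NEMP1 and nesprin-2G sensors read shorter than their truncated controls and nevertheless shorten on relaxation. Whether that extends to fly nuclear envelope proteins is unsettled.

1. Make a donor-only line alongside the other two. It defines zero FRET, so it lets you show that transfer occurs.

2. Image all three under identical conditions, with sensor and control each receiving vehicle or a contractility inhibitor. Choose a drug, dose and delivery that relax fly muscle. This step matters most, because a gap between two different proteins does not establish force dependence.

3. Check that the control localises like the sensor and reads the same at fibre ends and centres. That supports regional differences in the sensor, although a reversed control can pass both checks.

4. Fit the pooled decay of each field with two exponentials convolved with a Gaussian instrument response, using Poisson likelihood. Use one exponential if it is enough. This keeps the very fast early decay, probably autofluorescence, out of the sensor lifetime.

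5. Fit each nucleus with the instrument response and any fast lifetime held fixed, since single nuclei supply fewer photons.

6. Compare means. A functioning sensor need not vary more than its control.

7. Withhold any tension claim when neither construct responds or both shift alike, because force dependence has not been shown. A sensor that reads below its control but alone responds is still usable for end-versus-centre differences within that sensor. The order by itself shows neither failure nor compression.

8. Look for the expected pattern, in which the control reads shorter and holds still while the relaxed sensor approaches it. A partial approach is enough. When you see it, accept the baseline and plot lifetime above the control along the fibre as relative tension.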